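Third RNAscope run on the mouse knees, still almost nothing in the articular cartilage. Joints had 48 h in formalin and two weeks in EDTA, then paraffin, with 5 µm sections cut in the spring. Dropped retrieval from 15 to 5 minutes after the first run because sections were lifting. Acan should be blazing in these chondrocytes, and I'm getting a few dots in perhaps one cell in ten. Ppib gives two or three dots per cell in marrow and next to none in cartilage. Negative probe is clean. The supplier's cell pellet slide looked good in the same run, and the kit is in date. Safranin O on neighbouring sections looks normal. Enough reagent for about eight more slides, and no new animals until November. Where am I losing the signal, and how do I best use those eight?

You're probably losing signal twice. Two or three Ppib dots is low for marrow, suggesting RNA degradation during decalcification or slide storage. The further drop in cartilage, even for Acan, suggests poor access through the matrix, made worse by shortened retrieval. The pellet clears the kit, but Safranin O says nothing about RNA.

Cut fresh sections from the blocks, discarding the first few, and use them within a week. Mount on Superfrost Plus Gold or similar, dry overnight and bake for an hour at 60°C. After dewaxing, a 15 to 30 minute formalin post-fix helps adhesion. I'd also ask ACD for its enzymatic pretreatment for bone and cartilage, which replaces boiling and so reduces lifting.

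Spend four slides first. Run Ppib on a fresh section with your current protocol, then Ppib and Acan on one slide each with the cartilage pretreatment. Use the fourth for Acan with gentler, longer heat retrieval, starting around 30 minutes at 85°C, followed by your usual protease. Include growth plate if you can, as an internal Acan positive.

If fresh cutting alone restores marrow Ppib, storage was a culprit. If cartilage signal appears only with the new pretreatment, access was. Intact nuclei with little signal suggest more digestion, while ghostly nuclei mean too much. Use the remaining four slides with the best condition for three Acan samples and one dapB, since changed pretreatment can change background. A tight barrier around the joint saves reagent.

If Ppib stays poor throughout, the blocks are probably compromised. Try one from another batch, then save the reagent and use aggrecan immunostaining if protein would answer your question. In November, open and trim the joints, fix for 24 hours, and use the shortest workable decalcification in cold RNase-free EDTA, or cut undecalcified cryosections on tape.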